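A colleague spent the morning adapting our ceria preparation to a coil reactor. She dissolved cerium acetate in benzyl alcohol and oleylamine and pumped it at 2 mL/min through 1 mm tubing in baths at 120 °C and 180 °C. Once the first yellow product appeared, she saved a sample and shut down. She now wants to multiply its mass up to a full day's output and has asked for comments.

That projection would overstate the output, because it assumes the tube stays open, and this mixture clogs hot tubing when pumped alone. She should introduce water at 1.5 mL/min through an unheated T-fitting and deliberately let it boil in the coils. The vapour seems to propel the organic droplets while crystals form inside them. Pressurizing to calm the flow could defeat the purpose, so the cooled outlet should stay open, secured in a vented vessel behind the hood shield. She can estimate daily production once successive timed fractions agree.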